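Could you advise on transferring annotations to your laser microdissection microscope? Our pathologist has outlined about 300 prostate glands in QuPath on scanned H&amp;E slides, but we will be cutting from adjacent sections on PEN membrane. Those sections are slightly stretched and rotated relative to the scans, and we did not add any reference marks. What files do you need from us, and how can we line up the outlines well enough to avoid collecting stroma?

Please send the QuPath project, original H&E scans with pixel sizes, annotations as GeoJSON with unique gland IDs, and a list of section pairings. Overview scans of the PEN sections are also needed. Missing reference marks are manageable because tissue landmarks work, but outlines will need adjusting, as glands change shape between sections.

1. Lightly stain the PEN sections with hematoxylin. Laser three calibration crosses into empty membrane around the tissue, then scan without a coverslip.
2. Register each H&E to its PEN scan using 10 to 20 well-spread landmarks, such as vessels and distinctive lumens. Start with an affine transform, adding local warping with Warpy or BigWarp where stretching is uneven.
3. Transfer the outlines and check the error at landmarks you didn't fit. Shrink the outer boundaries by at least that much, typically starting at 5 to 10 µm.
4. Have your pathologist review the overlays, redrawing or dropping glands that have changed.
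5. Export the shapes with the calibration points in the microscope's format (py-lmd writes Leica XML). Test about five glands across each slide, inspecting the cut edges before continuing.

If shrinking removes too much epithelium, redraw directly on the PEN image with the H&E alongside. For small or crowded glands, this is often quicker and more accurate.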